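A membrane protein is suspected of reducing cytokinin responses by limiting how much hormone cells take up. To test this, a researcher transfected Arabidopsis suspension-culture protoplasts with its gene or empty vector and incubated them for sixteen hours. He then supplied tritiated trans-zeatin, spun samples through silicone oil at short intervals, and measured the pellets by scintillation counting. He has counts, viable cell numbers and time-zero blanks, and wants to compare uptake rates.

The sixteen-hour incubation would matter if the readout were light from an ARR5 luciferase reporter. Basal light climbs overnight and obscures induction, so that assay is started at about six hours, with ARR2 co-expressed to provide enough response to inhibit.

This experiment counts tritium, which entered the tubes only when the assay began. None could have accumulated overnight, and detecting it requires no transcriptional response. He can keep his schedule and derive uptake in the ordinary way.

Pellet radioactivity consists of label carried over in the medium or on cell surfaces, plus label taken up. The time-zero blank estimates the first part. After converting counts to disintegrations per minute (dpm), uptake per cell is therefore U(t) = [dpm(t) − dpm(0)]/(a × N), where a is specific activity in dpm per picomole and N is viable cell number.

Early on, U(t) is approximately v × t. He should fit that linear portion, compare the slope v across independent transfections, and confirm expression. A lower slope with the candidate indicates slower net uptake.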